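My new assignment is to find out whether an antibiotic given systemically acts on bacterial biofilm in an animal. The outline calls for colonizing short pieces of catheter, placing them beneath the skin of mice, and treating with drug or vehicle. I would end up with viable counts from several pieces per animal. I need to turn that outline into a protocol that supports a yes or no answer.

The answer I would have trouble defending is no. With the usual intact tubes, a working drug may show nothing. Vancomycin can miss S. aureus in intact pieces and yet bring counts down on pieces split lengthwise. Perhaps host tissue blocks a lumen that has no blood flow, or perhaps runs simply differ. Either way, I have no evidence that our drug works on intact pieces, so I need both forms side by side.

I will cut 0.5 or 1 cm pieces from the same batch and slit half of them into open lengths before inoculation, leaving no channel closed. They all get a night in fetal bovine serum, 90 minutes at 37°C with 10⁶ cells/mL, and a rinse. Plating spares will tell me whether adhesion is even.

Each mouse gets both forms, in different pockets. I must make sure the split pieces go in lumen down, against the tissue.

Treatment waits until untreated counts plateau, which would be near day 3 for S. aureus in dexamethasone-treated Balb/c mice. I want several animals each on vehicle, our drug and a reference expected to work. For S. aureus, that could be intraperitoneal vancomycin, 55 mg/kg twice a day for five days. The reference infection should contain one species, since Candida albicans abolishes vancomycin's effect on USA300 even on split pieces in those mice.

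When the pieces come out, I will write down plugging and orientation. Keeping the forms apart, I will average log10 CFU within each animal and take the treated group mean away from the vehicle group mean. I will budget for a repeat and judge each drug by itself.

No response on either form sends me to dose, susceptibility and biofilm tolerance. Similar responses mean I stay with intact pieces. A clearly better response on split pieces means I adopt them, flag any lower vehicle counts as possibly flattering the drug, and claim activity against tissue-exposed biofilm.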